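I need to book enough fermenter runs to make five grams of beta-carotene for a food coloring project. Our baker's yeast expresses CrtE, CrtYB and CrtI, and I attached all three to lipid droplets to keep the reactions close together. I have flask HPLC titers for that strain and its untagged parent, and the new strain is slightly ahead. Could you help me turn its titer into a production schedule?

A schedule based on that titer could include far more runs than you need. Anchored enzymes seem to compete for droplet surface, so three can produce much less than one.

Before booking, anchor one enzyme per strain. Begin with CrtYB, whose cyclase substrate, lycopene, strongly prefers oil, and try it facing inward and outward. Then try CrtE facing the cytosol. Combine only fusions that help. Co-anchoring is harmless in some labs' hands, so run your triple beside the best single fusion. Pilot the winner, then divide five grams by its recovered mass per run and round up.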